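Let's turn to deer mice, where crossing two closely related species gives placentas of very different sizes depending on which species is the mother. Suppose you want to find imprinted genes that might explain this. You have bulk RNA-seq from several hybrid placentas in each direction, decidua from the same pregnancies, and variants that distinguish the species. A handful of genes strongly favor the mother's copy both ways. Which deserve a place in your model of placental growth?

That depends on whose cells made the RNA. Trophoblast invades the uterus, and the maternal cells it touches travel with your dissected sample. They express specialized genes, yet form only a sliver of the decidua you sequenced. A decidual correction can therefore balance the genome as a whole and leave those genes looking imprinted.

Begin by scoring each autosomal gene. Take one species' allele share when it comes from the mother and subtract its share when it comes from the father. Next calculate r, expression in decidua of the matching maternal genotype divided by expression in placenta. Genes expected to be biallelic score about c × r, so their slope against r estimates contamination, c. Subtract c × r throughout.

Keep significant, replicated scores at least 0.4 from zero. Discard genes with r above 3 and new candidates enriched in blood. Retest new maternal candidates with your largest c and a cutoff such as 0.7.

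Now compare what remains with established imprinted genes. Be suspicious if the newcomers are nearly all maternal and seldom near parent-specific methylation, though some imprinting works without methylation. The mother's cells cannot produce a paternal bias.

The last two steps matter most, because an interface gene can survive every filter so far. Map each transcript with in situ hybridization or spatial single-cell data. If maternal cells along the invasion front express it, you cannot interpret its bulk ratio. Seeing it in trophoblast too settles nothing, since both sides often express the same gene. Then measure the fetal alleles directly, in cultured trophoblast, in cells genotyped as hybrid, or after embryo transfer to genetically distinguishable mothers where that is feasible.

Until you have that evidence, keep these maternal candidates out of your growth model. Say that their bias could come from interface cells or imprinting, and that trophoblast's allele usage is unknown.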